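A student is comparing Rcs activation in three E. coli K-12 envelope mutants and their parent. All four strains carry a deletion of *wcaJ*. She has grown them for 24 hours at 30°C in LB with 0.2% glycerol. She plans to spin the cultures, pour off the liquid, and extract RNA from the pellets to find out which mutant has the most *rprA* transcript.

**1. When can a routine harvest distort this kind of comparison?**

It can do so when strains make colanic acid. Cells that keep the polymer anchored may resist pelleting and be poured away, even if their colonies look barely mucoid.

**2. Does that apply to her cultures?**

It does not. WcaJ starts colanic acid synthesis, so these strains have none to anchor, however active Rcs becomes.

**3. How should she proceed?**

She should pellet the cells as planned, measure *rprA* by RT-qPCR, and normalize to 16S rRNA and then to the parent.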